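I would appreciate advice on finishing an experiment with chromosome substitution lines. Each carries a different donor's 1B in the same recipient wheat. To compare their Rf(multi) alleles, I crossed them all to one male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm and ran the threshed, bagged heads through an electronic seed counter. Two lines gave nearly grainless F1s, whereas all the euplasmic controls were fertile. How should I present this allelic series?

You need another generation before calling it a series. Even with a shared recipient, you have observed each chromosome in just one hybrid background. A 1B that fails there can restore normally after backcrossing, at an unchanged dose. Euplasmic fertility cannot settle the matter, since those plants need no restorer.

Cross both grainless F1s, as mothers, to the 1RS.1BL maintainer. Avoid F2 ratios, which pollen competition skews toward the restorer. Band or genotype the progeny and retain those with 1B + 1RS.1BL, expecting to discard about half. Grow them with your tester, the euplasmic controls and a proven single-dose restorer. Bag the heads, and count spikelets before threshing so that each plant has a seeds-per-spikelet value.

If they approach the single-dose standard of about 2, present those alleles as functional and describe the F1 failure separately. I consider that the likeliest ending, though the precedent is slim and the mechanism unknown. Present an allele as nonrestoring only if the plants stay sterile in later backcrosses and with a different tester too.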